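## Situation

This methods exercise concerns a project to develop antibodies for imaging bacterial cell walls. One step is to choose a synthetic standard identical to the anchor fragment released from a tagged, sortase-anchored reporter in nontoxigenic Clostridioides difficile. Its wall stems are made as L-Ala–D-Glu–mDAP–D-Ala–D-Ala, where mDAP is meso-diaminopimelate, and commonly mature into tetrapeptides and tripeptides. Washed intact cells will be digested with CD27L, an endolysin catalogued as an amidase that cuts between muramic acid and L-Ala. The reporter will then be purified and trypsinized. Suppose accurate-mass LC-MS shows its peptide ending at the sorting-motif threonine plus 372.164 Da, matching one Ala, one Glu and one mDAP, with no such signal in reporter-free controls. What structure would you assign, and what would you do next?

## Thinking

The arithmetic works: Ala, Glu and mDAP residues contribute 71.037, 129.043 and 172.085 Da, matching the addition. My first reading is L-Ala–D-Glu–mDAP, with the reporter's threonine joined to the side-chain amine of mDAP. The reporter-free controls make unrelated background unlikely, and termination at the sorting threonine fits sortase anchoring.

But mass gives me composition alone. I am getting the order from the catalogue's description of CD27L, and nobody here has measured where it cuts. What if it cleaves between L-Ala and D-Glu, as some endolysins do? A tetrapeptide stem would leave its L-Ala on the glycan and release D-Glu–mDAP–D-Ala. That has exactly the same formula, and tetrapeptides are stated to be common. An endogenous endopeptidase remaining on the washed cells could produce it too.

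Which account is stronger? I know CD27L has a zinc amidase type of fold, which favors the catalogue, although a fold does not prove which bond is cut. On the other hand, I understand tetrapeptides to be abundant in this wall, so an amidase might also yield an addition of 443.202 Da. None is mentioned. That is only a hint, since anchored stems might be preferentially trimmed. I cannot favor either isomer strongly enough to call a standard identical, and an antibody could readily distinguish their different ends.

Better mass accuracy cannot help, but fragmentation of the existing material can. If alanine sits on the carboxyl side of mDAP, I expect loss of terminal alanine as 89.048 Da, and fragments that have lost Glu while keeping Ala on the reporter-linked mDAP. If alanine precedes Glu, I expect loss of 71.037 Da and then the Ala–Glu unit of 200.080 Da, with Glu unable to leave alone by a simple cleavage. Rearrangements could blur a single diagnostic ion, so I want a consistent series.

For now I will assign only a threonine-linked anchor containing Ala, Glu and mDAP, with the alanine position unresolved. I will run targeted MS/MS on that precursor and order whichever isomer its fragments support.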